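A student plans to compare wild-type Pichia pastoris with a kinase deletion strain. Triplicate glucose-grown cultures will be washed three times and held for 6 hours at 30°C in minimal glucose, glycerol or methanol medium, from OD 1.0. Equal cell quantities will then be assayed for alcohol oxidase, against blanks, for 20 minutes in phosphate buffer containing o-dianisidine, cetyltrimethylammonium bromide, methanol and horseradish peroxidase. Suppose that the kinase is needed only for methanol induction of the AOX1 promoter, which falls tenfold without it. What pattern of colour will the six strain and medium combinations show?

I'll follow the signal from promoter to dye. Glucose represses AOX1, so the cells start with almost no oxidase, and three washes should leave too little sugar to block induction. Six hours in methanol is enough to make active enzyme. Glycerol also represses, and at usual concentrations it is unlikely to run out in that time from OD 1.0.

Could activity misrepresent the promoter? The protein must bind FAD and assemble in peroxisomes, but the kinase is assumed to affect only induction, so those steps should be similar in both strains. AOX2 adds a little activity, which could soften the difference without erasing it.

The detergent then permeabilises the cells, and the oxidase turns methanol into peroxide. Catalase will take some before peroxidase can use it to oxidise the dye. To hide a tenfold difference, though, it would have to divert far more in the wild type, which is unlikely with ample peroxidase. Methanol is supplied in every assay, so any uninduced enzyme would also show.

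I expect strong reddish-brown colour in methanol-treated wild type and a much fainter tint in the methanol-treated mutant, roughly a tenth of the activity or slightly more. Both strains should stay near blank on glucose and on glycerol.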